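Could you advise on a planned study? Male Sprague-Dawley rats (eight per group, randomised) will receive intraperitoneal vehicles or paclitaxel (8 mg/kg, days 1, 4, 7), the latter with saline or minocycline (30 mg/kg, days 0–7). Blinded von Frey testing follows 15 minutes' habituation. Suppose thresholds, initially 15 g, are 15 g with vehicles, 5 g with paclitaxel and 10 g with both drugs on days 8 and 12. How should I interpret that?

Paclitaxel lowers the threshold by 10 g, indicating mechanical hypersensitivity, and minocycline cuts that drop to 5 g. Sedation or acute analgesia could also raise thresholds, but minocycline's half-life in rats is a matter of hours, and the benefit is unchanged five days after the last dose, so neither is a likely explanation. Randomisation, blinding and stable vehicle controls support the comparison. Analyse it with the rat as the unit, accounting for repeated testing. Provided the differences are clear against the variation between animals, minocycline partially prevents paclitaxel-induced mechanical allodynia, preserving about half the lost threshold in grams, with protection lasting through at least day 12.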